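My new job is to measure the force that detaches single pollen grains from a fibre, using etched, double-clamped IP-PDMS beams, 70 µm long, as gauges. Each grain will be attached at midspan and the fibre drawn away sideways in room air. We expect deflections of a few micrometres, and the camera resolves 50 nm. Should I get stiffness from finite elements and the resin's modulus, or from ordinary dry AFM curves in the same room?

Seeing such small movements is the obvious concern, but micrometres are ample against a resolution of 50 nm. More interesting is that I'm carrying a slender spring's stiffness from a calibration into an experiment. That goes wrong when the surroundings change between the two, probably because tension locked into the spring changes too. These beams become about six times softer in liquid, so a dry value badly exaggerates the pull of a cultured cell.

That requires immersion, though, and my grains come off in the same room air in which the AFM works. The dry stiffness is the one they will pull against. A model without prestress would be the poorer choice, since it underestimates even the softer, wet beams by threefold or more.

I'll take the ordinary dry curves, pushing across the thin width at midspan over the deflections I expect, and read each detachment force directly from that calibration.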